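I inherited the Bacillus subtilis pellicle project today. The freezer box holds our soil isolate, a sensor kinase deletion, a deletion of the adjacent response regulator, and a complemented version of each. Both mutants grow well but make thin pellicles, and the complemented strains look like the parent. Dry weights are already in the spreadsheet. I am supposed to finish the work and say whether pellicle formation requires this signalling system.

What I lack is a strain with the whole system gone. My regulator mutant still has a kinase that might phosphorylate other regulators. My kinase mutant still has a regulator that might be activated by other donors and never switched off. Either leftover could thin a pellicle, and complementation would cure that too by returning its partner. Support for this explanation is slim, but nothing in the box excludes it.

So I will delete both genes, unmarked and in frame, reusing the outer flanks with compatible junction primers. I will weigh pellicles from the parent, all three mutants and their complemented versions together, with matched empty vectors. First I must decide how much weight loss counts as meaningful.

If the double is defective and restoring both genes rescues it, normal pellicles need the system. If its confidence interval excludes a meaningful loss, the system is dispensable in this medium, and I will return each gene alone to see whether thinning reappears. For now, I can write only that losing either gene impairs pellicle formation.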